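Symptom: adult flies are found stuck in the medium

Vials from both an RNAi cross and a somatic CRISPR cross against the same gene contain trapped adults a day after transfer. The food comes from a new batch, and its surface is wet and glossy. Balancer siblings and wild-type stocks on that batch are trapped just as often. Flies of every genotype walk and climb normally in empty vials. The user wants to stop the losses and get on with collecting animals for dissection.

Treat this as wet food. When only the targeted flies get stuck, RNAi and somatic CRISPR may be causing similar sickness for unrelated reasons, and a germline null is needed before blaming the gene. Here, wild-type flies are trapped equally, so there is no genetic effect to validate. Move the adults to firm food, let fresh vials dry under cover before use, and check the batch's agar and water amounts. Keep anesthetized flies off the surface until they wake. Discard survival counts from the affected vials and resume collecting.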